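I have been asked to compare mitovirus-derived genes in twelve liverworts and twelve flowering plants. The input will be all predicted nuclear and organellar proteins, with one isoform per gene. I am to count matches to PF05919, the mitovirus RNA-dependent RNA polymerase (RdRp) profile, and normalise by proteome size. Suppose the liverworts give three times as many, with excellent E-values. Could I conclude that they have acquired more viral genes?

I would be counting things by the label on their detector, without having seen what it was taught to detect. A detector trained on a mixture responds to each ingredient. A difference between two totals could then come from either ingredient, however convincing each match looks.

For PF05919, the source alignment has included reverse transcriptase (RT) relatives, including maturases and group II intron proteins. Plants carry such proteins, and my input takes in the organelles where those introns live. Both totals could be too high, and by unequal amounts. I might announce a history of viral integration when I had measured a difference in intron proteins. Dividing by proteome size would not fix that, and I cannot trust a stricter E-value to fix it either.

So the excess alone would not establish anything viral. I will first make a tree of the source alignment and label its branches using members of known function. If both RdRps and RTs are there, each group gets its own profile. For every plant hit I will subtract the RT bit score from the RdRp bit score and keep positive differences, leaving near ties unresolved. Known proteins withheld from both profiles will set that margin.

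Survivors must have no strong RT BLAST match or RT-like PalmScan core, and at least two further kinds of RdRp support. I will then look for host flanking DNA, and compare the two plant groups using only the copies that have it.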